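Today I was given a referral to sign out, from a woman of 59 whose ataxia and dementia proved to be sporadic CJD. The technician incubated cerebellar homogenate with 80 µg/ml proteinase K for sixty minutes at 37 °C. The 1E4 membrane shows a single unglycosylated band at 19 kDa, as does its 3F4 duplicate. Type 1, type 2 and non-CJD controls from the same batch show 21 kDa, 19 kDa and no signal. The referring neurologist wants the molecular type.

The enzyme concentration was 80 µg/ml, which is the first thing I look for when 1E4 gives a 19 kDa band. Trouble arises at roughly 5–10 µg/ml, where this antibody can make type 1, or abnormal PrP with little protease resistance, resemble type 2. Such a blot cannot be typed, because the answer lies in what remains beyond 25 µg/ml. This digest is far past that point, so I can work through my normal sign-out.

I begin with the worksheet. The incubation was a full hour at 37 °C, and the controls were processed with the patient's tissue, so they tell me how the enzyme performed that day.

Next I read those controls. The empty non-CJD lane shows that normal PrP was cleared. The type 1 lane is at its proper 21 kDa, and the type 2 lane is distinguishable at 19 kDa. Both the digestion and the gel were fit for typing.

Then I compare her unglycosylated band with the standards. It matches type 2. There is no accompanying unglycosylated band at 21 kDa, so nothing in this sample suggests a mixture.

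After that I check the second antibody. The same fragment is present with 3F4, as I expect of a true type 2 core. Mostly protease-sensitive material would have faded at a much lower dose and left that membrane blank.

Nothing here calls for an enzyme titration or enrichment work. Adding gentler digests would spend tissue and delay the report, and I would still take the answer from a stringent lane like the one in front of me.

Finally I write the result: "Cerebellum contains type 2 PrP^Sc. An unglycosylated 19 kDa fragment was detected with both 1E4 and 3F4 following proteinase K at 80 µg/ml for one hour at 37 °C. Controls performed as expected." It can go to the neurologist this afternoon.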